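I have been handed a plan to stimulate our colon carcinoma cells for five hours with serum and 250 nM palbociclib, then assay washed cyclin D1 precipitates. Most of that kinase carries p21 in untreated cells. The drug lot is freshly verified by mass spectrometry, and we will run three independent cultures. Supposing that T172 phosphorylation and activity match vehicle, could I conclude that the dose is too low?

Degraded compound would be everyone's first thought, but the lot has been verified.

What bothers me is treating an unchanged total as proof of unchanged parts. A mixed pool can keep its overall output while the activity shifts among its members, and an extracted enzyme can work perfectly well once its inhibitor is gone.

My beads would gather both p21-bound and p21-free CDK4, with the palbociclib presumably washed out. I could therefore reject a dose that was doing its job in the cells.

Indeed, preserved cyclin D1-associated phosphorylation and activity are what effective treatment gives under these conditions. It is the p21 precipitate in which both decline, probably because the active complexes now lack p21. I will add that precipitation from the same lysates, and blot unfractionated samples for phospho-T826 and total pRb. A lower pRb ratio would mean that the dose works. A fall on p21 beads would only support this, since CDK2 or CDK7 inhibition also produces one.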